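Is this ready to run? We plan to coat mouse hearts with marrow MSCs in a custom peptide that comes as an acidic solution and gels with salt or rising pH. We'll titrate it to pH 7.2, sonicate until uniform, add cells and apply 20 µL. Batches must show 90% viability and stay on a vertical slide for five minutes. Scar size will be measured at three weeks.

Not yet, because your titration is also a trigger for setting. A gel formed in advance and then broken up probably loses its ability to cohere on tissue, and a motionless slide may not reveal that.

With PuraMatrix on rat hearts, NaOH causes clumping and extra MSC death. Sonication restores viability, and the product passes the slide test, yet it is nearly gone from the heart in an hour. I can only suspect the same of your peptide, but both your criteria could pass while the mice go effectively untreated.

Pilot an unneutralized version. For PuraMatrix, what works is peptide in about 10% sucrose, mixed equally with cells in HBSS just before use, at 0.8–1.0% final. MSCs tolerate its pH of 4–5 for an hour. Your peptide's window may differ, so try several concentrations, staining for dead cells against saline at 10 and 60 minutes. Then compare acidic and titrated versions on beating hearts, using labeled cells, and choose on what remains an hour after closing the chest.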